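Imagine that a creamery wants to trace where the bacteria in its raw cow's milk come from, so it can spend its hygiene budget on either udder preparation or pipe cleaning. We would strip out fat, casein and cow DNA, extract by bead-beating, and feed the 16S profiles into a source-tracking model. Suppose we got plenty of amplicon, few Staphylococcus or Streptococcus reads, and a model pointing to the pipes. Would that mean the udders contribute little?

Re-extract with enzymes, heat and shorter beating before you spend that budget. Give the cells half an hour in lysozyme and mutanolysin at 37 degrees, half an hour in proteinase K at 55, and ten minutes at 70. Then come the beads and the column.

Why bother? Your model sees only proportions. In milk prepared this way, beads alone give you less Staphylococcus and Streptococcus as a share of reads, and lower Shannon diversity, than that whole package does. Any source rich in those genera could lose credit. And all that amplicon? With the PowerFood kit, you'd get about as much either way.

Now, labs don't all find the same thing, so run your own milk three times with enzymes and three times without, changing nothing else. Bring along a known mixture of intact cells, with those two genera, some Gram-negatives and Corynebacterium. Try it with light and heavy beating too, because heavier isn't automatically truer. Pick the procedure that gives you back the proportions you put in, rerun the model, and base the spending on that answer.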